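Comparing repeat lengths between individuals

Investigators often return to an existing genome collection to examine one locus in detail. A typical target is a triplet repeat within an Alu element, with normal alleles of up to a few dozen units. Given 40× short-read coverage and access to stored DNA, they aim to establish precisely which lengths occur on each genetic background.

Such data arise from randomly broken DNA, so only a few reads happen to cover a longer repeat and both flanks. Standard calls can disagree with long-read amplicons in most longer-allele carriers, though how widely this holds across loci is unknown.

Reserve short reads for SNP haplotyping. Measure every compared sample, including apparent homozygotes, by deep long-read sequencing of amplicons primed in unique DNA. Coverage cannot correct nanopore counting bias, so apply a single basecalling model and confirm a subset by fragment analysis before counts serve as exact values or benchmarks.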